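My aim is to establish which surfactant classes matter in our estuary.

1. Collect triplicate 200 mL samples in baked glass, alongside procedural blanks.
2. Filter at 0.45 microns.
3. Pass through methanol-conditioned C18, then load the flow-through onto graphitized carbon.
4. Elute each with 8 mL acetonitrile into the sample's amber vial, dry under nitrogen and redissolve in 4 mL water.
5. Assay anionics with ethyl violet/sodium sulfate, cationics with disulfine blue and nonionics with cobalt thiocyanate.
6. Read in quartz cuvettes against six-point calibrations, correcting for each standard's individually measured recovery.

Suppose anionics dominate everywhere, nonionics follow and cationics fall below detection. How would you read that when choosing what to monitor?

The result I would examine hardest is the absence of cationics, because it is the one that would remove a class from monitoring. Contamination could inflate the anionics, but baked glass and procedural blanks address that. Sea salt can disturb dye assays, although extraction should remove most of it. Polar compounds escaping C18 get a second chance on the carbon.

Cationics have a harder journey. They bind to glass and suspended sediment, so much of the estuary's load could stay on the filter. Those that pass may cling to residual silanols on C18, which plain acetonitrile elutes poorly. Measured recoveries should account for the cartridge losses, provided they are not close to total, but they say little about material already bound to particles.

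What troubles me more is that all the surviving classes end up together in 4 mL of water, concentrated fiftyfold. Disulfine blue works by pairing with a cationic surfactant and carrying it into an organic phase. Anionic surfactants compete for that same partner, forming colourless pairs that can extract or deposit on the vial. With anionics in excess, the cationic signal could disappear almost entirely, while the anionic reading would merely fall somewhat. Standards recovered individually never meet this competition, so their recoveries could look excellent. The method could therefore produce this very pattern even where cationics are substantial.

I would read the result as good reason to monitor anionics and nonionics in the filtered water, while leaving cationics unresolved. I am fairly confident that masking is a real risk, though I cannot say how much is hidden. Before dropping cationics, I would make two checks. I would measure them by LC-MS in both the extracts and acidified methanol extracts of the filters, and I would carry a cationic spike in real estuary water through the whole procedure to see whether it remains detectable alongside the anionics.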